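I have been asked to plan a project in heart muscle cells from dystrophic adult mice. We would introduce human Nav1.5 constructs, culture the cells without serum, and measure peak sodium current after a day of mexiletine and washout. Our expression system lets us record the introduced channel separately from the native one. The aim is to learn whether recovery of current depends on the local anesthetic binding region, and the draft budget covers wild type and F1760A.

The budget needs a third construct. In HEK-derived cells, human Nav1.5 with F1760A still gains current after a day of mexiletine and washout, whereas Y1767A does not. If I relied on the classic acute-block residue alone, I could see a response and wrongly exclude the region. Nobody has established that the same pattern holds in cardiomyocytes, so I need to test both residues here.

1. I will introduce wild type, F1760A and Y1767A into cells from each isolation, then divide each batch between drug and vehicle. I will verify that native current is excluded, since its rise could make an unresponsive mutant look responsive.
2. I will treat for 24 hours with 10 µM mexiletine and wash out. Without serum, that concentration raises peak current in dystrophic adult mouse myocytes. It does not do so in healthy ones, so they cannot serve as my positive control.
3. I will record in 15 mM external sodium from −146 mV, corrected for junction potential, checking that these cells tolerate it. I will collect full current–voltage curves so that shifted activation cannot hide a small gain, then divide peaks by capacitance.
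4. I will confirm that the introduced wild-type channel responds. If it does not, I will change the preparation or dose before interpreting any mutant.
5. I will test the construct-by-treatment interaction on current density, nesting cells within batches and accounting for the mouse they came from. Separate significance tests would not tell me whether the constructs differ.
6. I will check surface expression and gating in any mutant that responds less. The mutation might prevent the rise through folding, trafficking or gating, and even normal findings would not show that mexiletine binds at that position.

I am adding Y1767A to the budget. If either mutant responds less than wild type, I will conclude that its residue matters in these myocytes.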